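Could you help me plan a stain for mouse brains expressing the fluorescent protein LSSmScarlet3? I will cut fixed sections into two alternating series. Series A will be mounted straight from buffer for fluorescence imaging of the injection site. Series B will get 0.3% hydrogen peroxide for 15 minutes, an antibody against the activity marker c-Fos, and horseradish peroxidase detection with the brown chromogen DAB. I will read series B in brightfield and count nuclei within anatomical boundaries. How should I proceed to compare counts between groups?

Keep the peroxide block on series B and run your usual stain. It suppresses the tissue's own peroxidase activity, notably in leftover red blood cells, which would otherwise deposit brown product and interfere with counting.

The block becomes a concern when a fluorescent protein has to be read afterwards in the same section. Purified LSSmScarlet3 in buffered saline goes dark after 15 minutes in 0.3% peroxide. Your fluorescence comes entirely from series A, which never meets peroxide, and series B supplies only a brightfield count. Neither measurement depends on the protein surviving the block.

1. Sort the sections into their two series as you cut, recording their order so that you can match anatomical levels later.
2. Mount series A and image the injection site as planned.
3. Rinse series B in phosphate-buffered saline, apply 0.3% hydrogen peroxide for 15 minutes at room temperature, and wash well.
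4. Block nonspecific antibody binding with serum, and incubate with the c-Fos antibody at your established dilution. Include your normal section without primary antibody.
5. Wash, apply the horseradish peroxidase detection reagent, and wash again. Keep sodium azide out of these solutions, because it inhibits the enzyme.
6. Develop with DAB for the same time in every group. Put animals from each group in each staining batch, so that batch differences do not pass for biological ones.
7. Rinse, mount, dehydrate and coverslip the sections, then photograph them under constant illumination.
8. Outline the regions from anatomical landmarks and count positive nuclei with one threshold, blind to group. Divide by area and average within each animal.

Use series A to confirm where each injection landed, and compare the groups using one value per animal from series B. Go ahead with the protocol as you have written it.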